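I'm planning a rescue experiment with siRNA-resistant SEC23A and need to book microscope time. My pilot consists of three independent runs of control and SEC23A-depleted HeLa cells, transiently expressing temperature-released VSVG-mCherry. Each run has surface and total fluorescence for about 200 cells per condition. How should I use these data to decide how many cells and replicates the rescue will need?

The usual calculation starts from the overall knockdown effect, often after trimming bright cells, and that can leave you almost nothing to rescue. SEC23B probably handles light cargo loads, so expect only around 10% inhibition in most cells, against around 30% in high expressers. These figures are loosely established, so estimate your own.

Keep all healthy, cargo-positive cells. In each run, define high as the brightest fifth of control mCherry, halve the remainder into low and medium, and apply those limits to every condition. Calculate background-corrected surface/total per cell, then R = knockdown median / control median per class.

Base the power calculation on log R in the high class and its variation between runs, allowing for incomplete rescue and the uncertainty of three runs. Prespecify rescue versus knockdown in that class as your main test, and report the other classes alongside it.

Your pilot has only about 40 high expressers per sample. Image at least 250 to 500 cells to get 50 to 100. Also check that cargo expression within classes stays comparable, since a construct that merely lowers cargo load could mimic rescue.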